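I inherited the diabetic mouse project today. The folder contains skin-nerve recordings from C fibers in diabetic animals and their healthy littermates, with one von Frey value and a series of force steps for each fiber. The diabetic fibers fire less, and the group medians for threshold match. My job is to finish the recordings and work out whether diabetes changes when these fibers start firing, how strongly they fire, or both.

What do matching medians actually tell me? Only that the middle fibers fell between the same two filaments. Our set goes from about 6 to 10 mN, so a move from 6.2 to 9.5 would leave no trace. I can't call this a pure gain effect yet.

I need the force at which the first spike appears as the load climbs continuously. I'll put the feedback-controlled probe on the most sensitive spot and pilot a 10 mN/s ramp to 100 mN, slowing it if fibers fire straight away. After that, tip and speed stay fixed. Fibers that remain quiet go down as above the ceiling, and sustained steps remain my separate measure of firing.

I'll calculate the threshold difference from ramp data alone, and write "preserved" only if its confidence interval excludes a meaningful shift. Subtracting each fiber's threshold from the step forces will show whether a slope difference survives.

I have only indirect evidence that ramps detect more, so I'll also use filaments on those fibers to check.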